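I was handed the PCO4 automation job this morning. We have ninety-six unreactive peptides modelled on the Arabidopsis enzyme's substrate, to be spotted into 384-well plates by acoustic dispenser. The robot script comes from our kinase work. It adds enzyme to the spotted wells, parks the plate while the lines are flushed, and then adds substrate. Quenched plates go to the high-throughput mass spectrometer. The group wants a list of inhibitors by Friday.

The parking step worries me most. It leaves PCO4 alone with a substrate mimic, which can raise its later rate several-fold and make an inhibitor read as an activator. Binding may leave the enzyme in a more active shape, though that is unproven. Normalising to vehicle will not help, since those wells never see a mimic. I need to change the dispensing order.

First, I will make double-strength enzyme mix with Fe(II) and ascorbate, and double-strength substrate mix with TCEP. Final concentrations will be 0.1 µM enzyme, 20 µM substrate, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, at pH 8.

On the primary plates, substrate mix goes onto the spots first and enzyme goes in last. On comparison plates, enzyme goes first. Both sets get vehicle and unrelated-peptide wells, and both wait six minutes at 25 °C before receiving an equal volume of the other mix.

Next, I will stop replicate wells with formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Each condition needs its own linear window, because the fast ones will level off sooner.

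Then I will compute R as candidate rate over vehicle rate within each order. Friday's list comes from the enzyme-last plates, using R below one by more than control scatter, followed by dose-response with enzyme last again. I cannot call a peptide with R near one a nonbinder, since some enhancement may remain.

On the comparison plates, a higher R points to priming and a lower R to slow inhibition. I will judge increases against the unrelated peptides, and compare absolute rates with freshly diluted enzyme in case the mimics merely protect it while parked.

The evidence rests on mimics of a single substrate, mostly in large excess, so my paired plates will show how far it applies to this library.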